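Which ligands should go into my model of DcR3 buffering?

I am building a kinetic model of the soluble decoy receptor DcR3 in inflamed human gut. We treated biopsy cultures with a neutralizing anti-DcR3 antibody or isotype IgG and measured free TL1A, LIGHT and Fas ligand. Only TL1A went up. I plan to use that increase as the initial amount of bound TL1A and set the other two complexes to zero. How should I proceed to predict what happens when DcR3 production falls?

Those zeros would decide your prediction, and your data do not yet justify them. Ignoring turnover, each increase is roughly the bound pool times the fraction your antibody dislodged. That fraction can differ between ligands even when their sites overlap. DcR3 could be carrying plenty of LIGHT that the antibody never freed.

Establish release for all three ligands before fitting anything.

1. Coat wells with recombinant DcR3, block them, and load each ligand separately. Try 2 ng/ml for two hours at room temperature. The ligand must go first, or you will only learn whether the antibody prevents binding.
2. Incubate for about six hours with ligand alone, ligand plus isotype, or ligand plus antibody. Hold the ligand concentration constant and titrate the antibody around the exposure in your cultures.
3. Wash, then detect what remains with a biotinylated anti-ligand antibody and streptavidin-HRP. The controls need a clear, unsaturated signal.
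4. Subtract background and calculate the fraction displaced as 1 − (antibody signal / isotype signal).

Also validate each ELISA. Spiking anti-DcR3 into the standards should leave the curve unchanged. Excess DcR3 should push the signal toward background, leaving a free fraction near Kd / (Kd + R), with R the molar concentration of receptor sites. Neither check demonstrates release.

If TL1A is displaced, its rise supports including that complex, but leave the pool size unknown. A ligand that is displaced yet stays flat may have a small pool or fast clearance, so simulate both. A resistant ligand must stay in the model as unconstrained until you measure its complexes directly, use a validated displacer, or knock down DcR3.

Evidence for selective release is limited to one antibody against another receptor, immobilized on a plate, so yours may behave differently. Your own plate fractions may not hold in tissue either, so avoid using them as exact correction factors.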